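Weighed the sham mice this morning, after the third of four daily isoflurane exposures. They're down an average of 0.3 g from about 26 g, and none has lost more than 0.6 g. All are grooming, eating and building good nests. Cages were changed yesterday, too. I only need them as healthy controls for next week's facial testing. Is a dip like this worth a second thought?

No, that dip is nothing to worry about. A loss of 0.3 g is about 1% of body weight, and even your largest is only a little over 2%. A healthy mouse can move that much within a day, depending on when it last ate, drank or urinated. Three rounds of isoflurane and a fresh cage could easily account for it, and good grooming, eating and nesting tell you they are coping well.

Go ahead with the fourth exposure as planned. Keep its length and concentration matched to the injured group, and let them recover on gentle warmth until they are walking normally. They don't need fluids or softened food, and extras given only to shams would just add a difference between groups.

Weigh them at the same time of day tomorrow and again before testing. I'd expect them to be back around their starting weights within a few days of the last exposure. I would only take a closer look if a mouse kept losing after the anesthetics ended, dropped more than about 5%, or became hunched or scruffy. In that case, check its water supply and teeth, look for fight wounds, and ask the veterinary staff to see it. Your protocol's own limits still apply, of course.

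For next week's facial testing, the cage change schedule matters more than these weights. A fresh cage can unsettle mice and set off fighting in males, which can shift thresholds, so arrange for the next change to fall at least two days before testing or just after it. Carrying over some old nesting material helps. Give them two or three short habituation sessions in the testing holder beforehand, and let them settle in the room for 30 to 60 minutes on the day. They should make perfectly good controls.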